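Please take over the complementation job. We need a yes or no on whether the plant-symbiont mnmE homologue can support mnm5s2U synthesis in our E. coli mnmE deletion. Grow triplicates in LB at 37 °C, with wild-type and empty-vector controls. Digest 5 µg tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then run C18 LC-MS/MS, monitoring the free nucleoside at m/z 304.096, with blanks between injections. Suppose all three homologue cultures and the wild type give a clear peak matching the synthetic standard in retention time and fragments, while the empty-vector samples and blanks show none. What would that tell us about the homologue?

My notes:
I need to know whether that peak could appear in the complemented cultures without the homologue doing MnmE's job. The mass fits protonated mnm5s2U, and an unrelated compound would have to match the standard in both retention and fragments while also vanishing from the empty-vector samples. The precursor s2U and the related cmnm5s2U and nm5s2U all have different masses, so misidentification is a poor explanation.

Could the nucleoside come from outside the cells? LB contains yeast extract, and digestion enzymes can carry nucleic acid, particularly any made in E. coli. But the empty-vector cultures get the same medium and the same overnight digest, so either source would show there too. Carryover from the wild type or standard would show in the intervening blanks. Both sets are clean in this scenario.

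Could the host make it some other way? MnmA still installs the sulfur without MnmE, but the side chain at position five needs the MnmE–MnmG complex, and MnmC only remodels a side chain already there. A deletion cannot simply revert, and any bypass in this background should also appear with empty vector. Wild-type contamination would have to reach all three homologue cultures under plasmid selection while sparing the controls, and nothing here suggests that.

Does plasmid expression flatter a weak enzyme? It might, and a clear peak need not mean wild-type modification levels. Nor would I learn which tRNAs carry it, or what final product the symbiont makes with its own downstream enzymes. Those limits would matter for a claim about efficiency or native function, but I have been asked only whether it can support synthesis in this strain.

So I would report yes, with high confidence: the homologue substitutes for E. coli MnmE well enough to restore mnm5s2U synthesis in LB at 37 °C, presumably working with the host's MnmG. The planned controls are sufficient for that answer, and I will run the job as written.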